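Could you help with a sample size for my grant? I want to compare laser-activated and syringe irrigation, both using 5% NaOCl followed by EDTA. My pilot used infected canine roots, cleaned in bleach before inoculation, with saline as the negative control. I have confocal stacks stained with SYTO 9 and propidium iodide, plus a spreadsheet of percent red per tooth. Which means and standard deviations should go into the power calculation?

A calculation from that spreadsheet could power your study to detect dentin erosion. NaOCl attacks collagen, EDTA worsens the damage, and even bacteria-free matrix can then fluoresce red, most strongly beside the canal. Percent red may overstate killing, and unequally if activation changes the erosion. Your bleach cleaning compromises the saline group as well.

Run a fresh pilot first. Drop the bleach, instrument with saline, open the tubules with brief, sonically activated 17% EDTA, and rinse in ultrapure water. Alongside untreated controls, put uninfected roots through both complete protocols and image them identically. Reports of this artifact come from one group, so these roots will tell you its size in your hands.

Score only bacteria within tubules, using criteria that find virtually no killing in uninfected roots. At each root level, record the killed area excluding the lumen, along with survivors inside it.

Then use approximately n = 16s²/d² teeth per arm for 80% power at two-sided 5% significance, where s is the between-tooth standard deviation of log area at your primary level and d is the smallest worthwhile log difference. If matrix and bacteria are indistinguishable, power on culture counts.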